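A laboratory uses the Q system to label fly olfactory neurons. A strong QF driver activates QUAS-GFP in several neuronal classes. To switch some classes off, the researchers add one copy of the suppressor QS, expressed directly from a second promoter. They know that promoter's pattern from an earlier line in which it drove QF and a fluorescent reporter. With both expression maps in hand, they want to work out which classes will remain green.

The second promoter was mapped through an amplifying activator, but it must now supply a suppressor directly. A little QF can generate plenty of reporter, whereas QS must bind QF to inhibit it.

Let A be a cell's total QF and R the amount its QS can neutralise. In a simplified tight-binding model:

Free QF = max(A − R, 0).

The cell stays visible if A − R exceeds a detection threshold T. Subtracting the maps assumes that R ≥ A − T wherever the second promoter is active. Yet its earlier labelling required only enough QF to exceed T. Weak promoter activity or a large A can therefore leave a cell green.

Because these quantities are unmeasured, the model only flags the brightest classes as likely escapers. Image the exact genotype beside siblings without QS, identify classes with independent markers, and score axons and somata. If unwanted classes persist, raise R with a second QS copy or a class-specific QS, then image again. Report the classes observed to remain.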